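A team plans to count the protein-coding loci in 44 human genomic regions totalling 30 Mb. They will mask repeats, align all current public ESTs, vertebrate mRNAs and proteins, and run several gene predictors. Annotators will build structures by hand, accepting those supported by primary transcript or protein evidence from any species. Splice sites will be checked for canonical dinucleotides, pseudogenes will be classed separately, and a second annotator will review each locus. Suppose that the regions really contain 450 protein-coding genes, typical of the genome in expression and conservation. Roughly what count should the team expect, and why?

If your count came out wrong despite clean splice sites and agreeing annotators, I would look first at genes that left no evidence, since a second reviewer cannot recover those. To lose even a tenth, though, you would need 45 genes with no usable human transcript and no alignable transcript or protein from another species. With typical expression and conservation, that is implausible. Current collections are deep, and genes with restricted expression usually have recognisable orthologues or paralogues. The few that escape both routes will tend to be short, rarely expressed and fast-evolving, which makes them hard for predictors too. Sparse evidence will cost you alternative exons and complete ends much more often than whole loci.

The opposite error is accepting a transcribed pseudogene or a non-coding RNA with a chance open reading frame, which can also pass splice checks. Separate pseudogene classification and manual inspection of coding potential should hold this to a few percent, provided predicted database proteins aren't treated as primary evidence.

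You should expect close to 450 loci, roughly 430 to 470 as a judgement. Nearly every real gene needs only one good line of support and will have several, and unsupported predictions are likely to add few real genes.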